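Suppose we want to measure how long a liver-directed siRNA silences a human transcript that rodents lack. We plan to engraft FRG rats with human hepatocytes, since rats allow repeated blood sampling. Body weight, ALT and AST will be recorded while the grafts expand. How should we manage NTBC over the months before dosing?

Most people would first stop NTBC and restart it at a set weight loss, as in mice. That loses about two thirds of these rats within five months. We can reason toward something better.

Without Fah, host hepatocytes are injured when NTBC falls, which gives human cells their advantage. Injury must therefore occur, but stop short of liver failure.

A weight trigger achieves this only if weight reports injury promptly. In moribund rats it appears out of step with ALT and AST, though the mismatch is unquantified. Rescue may thus arrive late.

So limit the injury's depth and length beforehand. In drinking water, 0.05 mg/L is about as lethal as none, while 0.5 mg/L injures only mildly. Between them, 0.2 mg/L needs breaks, since uninterrupted it gives a median survival near three weeks.

Adding recovery phases and retrorsine, which restrains host proliferation, brings most recipients of one line to five months. The separate contributions remain unresolved, so adopt the whole regimen. Inject 30 mg/kg retrorsine intraperitoneally two weeks before grafting, and a week later begin alternating seven days at 0.2 mg/L with four at 5 mg/L.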